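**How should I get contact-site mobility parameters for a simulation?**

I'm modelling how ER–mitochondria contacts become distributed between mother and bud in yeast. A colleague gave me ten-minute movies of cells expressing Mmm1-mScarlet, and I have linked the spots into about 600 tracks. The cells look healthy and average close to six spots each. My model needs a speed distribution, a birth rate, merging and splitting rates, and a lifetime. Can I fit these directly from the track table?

Hold off on fitting, because some of those tracks may not be contacts. Mmm1 is an ER membrane protein, and C-terminal fusions produce spots with no neighbouring mitochondrion or detectable ERMES partners in around 25% of cells. Your average would barely register one extra spot in every fourth cell, but each would feed its motion and events into your model. Keeping only bright or long tracks has not been shown to fix that. With one channel, you have parameters for "Mmm1 foci" and nothing more specific.

Ask your colleague for new movies, and proceed as follows.

1. Switch to Mdm34 or Mdm12, tagged at the C terminus of the chromosomal gene, and include a mitochondrial matrix marker. This change matters most.
2. Collect stacks through entire cells, with planes 0.2–0.3 µm apart.
3. Test each spot against mitochondria in single planes. Allow side-by-side signals, as the complex lies on the surface. You can calibrate the permitted gap using spots positive for two subunits.
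4. If Mmm1 is unavoidable, discard spots that fail this test and, if possible, confirm the rest with a second subunit. Publish the percentage discarded and the percentage of cells containing them.
5. Demand association for the whole track. Score a birth only after one minute of persistence. Score merging or splitting only when both states last one minute and the event is confirmed in one plane.

As a sanity check, look for speeds near 0.4 µm per minute and five or six spots per cell in glucose, or about nine in ethanol–glycerol. Low counts call for checking mitochondrial morphology, spot brightness and protein levels, since cells without mitochondrial anchoring to the plasma membrane can have half as many, brighter spots with unchanged Mdm12. You may see no complete disassembly in ten minutes, so enter lifetime as a lower bound.

These ballpark values have a narrow basis in W303, and the stray spots may not occur with untagged protein, so measure your own strain. Also, your model will cover only ERMES sites, and proximity alone does not demonstrate bridging or lipid transport.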